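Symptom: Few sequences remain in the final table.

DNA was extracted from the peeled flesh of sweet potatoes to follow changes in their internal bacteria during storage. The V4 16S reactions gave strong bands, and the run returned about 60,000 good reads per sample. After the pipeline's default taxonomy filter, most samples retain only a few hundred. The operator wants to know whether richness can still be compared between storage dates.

Comparing richness now would mistake shallow sampling for a sparse community. Inspect the discarded reads. They are probably plastid and mitochondrial rRNA genes, which general primers amplify from the abundant plant DNA. Resequencing those libraries would mostly buy more of them.

First remedy: Run a small pilot with 799F/1193R, which covers V5–V7 and discriminates against plastids. Cut out the bacterial band, avoiding the longer mitochondrial one, and sequence it. Do not trust band size, because plastid products run alongside bacterial ones. Compute f, the bacterial fraction of all reads. This remedy removes almost all host reads in some labs and tissues but leaves over 90% in others, so only your pilot can settle the matter.

If host reads remain high, add blocking oligos:

1. Retrieve or sequence your cultivar's small-subunit rRNA genes for the organelles that persist. If only mitochondria persist, one blocker may be enough.
2. Align these with your primers and a broad set of bacteria, including likely ones. Choose exact host matches that fit bacteria poorly, either at a primer site or mid-amplicon.
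3. Order oligos with melting temperatures above the primers' and 3′ C3 spacers, which stop polymerase from extending them.
4. Include them in the first high-fidelity PCR (25 µL, about 25 ng DNA, 0.2 µM each primer). Try 1–2 µM blocker, then adjust it jointly with annealing temperature.
5. Clean with beads, select the bacterial band, and index.

Verification: Sequence a blank and about three extracts, each blocked and unblocked. Recompute f. Gains can reach about twentyfold, but vary. Modest bias remains possible, so check for missing taxa and compare equal-depth pairs by weighted UniFrac and PERMANOVA.

Rerun: With either remedy, process every storage date identically. Divide the bacterial depth at which rarefaction levels off by your lowest f, and obtain at least that many quality-filtered reads per sample.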